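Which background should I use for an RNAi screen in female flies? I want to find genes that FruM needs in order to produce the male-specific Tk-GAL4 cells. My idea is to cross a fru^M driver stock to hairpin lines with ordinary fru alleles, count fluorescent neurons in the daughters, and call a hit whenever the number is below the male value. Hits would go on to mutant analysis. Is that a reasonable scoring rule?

That rule would give you hits with no knockdown at all. Your daughters are fru^M/+, and that genotype already has an incomplete set of labeled cells. With fru^M over the fru^4-40 deficiency, females reach the male count of about five to six per hemibrain. Each has one FruM-producing copy, and the difference is unexplained.

Arrange for the other parent to contribute fru^4-40, recombining it with third-chromosome transgenes where necessary. Before screening, count hairpin-free fru^M/fru^4-40 females, fru^M/+ females and females without fru^M as separate groups. Add +/+, +/fru^4-40 and fru^M/fru^4-40 males to expose effects of the alleles, and use the same labeling tools in all of them.

Check your driver stock for fru^FLP as well. It counts toward the fru genotype and behaves as a hypomorph, on evidence limited to these cells in males. Otd-nls:FLPo is a workable alternative.

If you later screen another cell type, repeat the comparison, since the shortfall is established only here. For this screen, score knockdowns in fru^M/fru^4-40 females against hairpin-free females of that same genotype.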